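Anyone studying nitric oxide signalling might suppose that an exhausted donor solution makes the perfect blank. Yet old S-nitrosocysteine can all but erase receptor responses in sections of brain, probably because of what it breaks down into. Judging fresh donor against it would badly mislead.

A geochemist might equally trust unweathered rock as the background when extracting weathering products. But freshly crushed rock can release more than weathered rock, probably from its newly broken surfaces, so subtraction hides real products. Both blanks carry an activity of their own, probably acquired in their making, and I thought of them when reading your proposal.

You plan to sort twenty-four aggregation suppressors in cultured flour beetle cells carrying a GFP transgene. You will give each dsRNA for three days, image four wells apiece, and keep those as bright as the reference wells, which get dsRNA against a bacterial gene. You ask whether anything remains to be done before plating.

Your reference is also made by doing something to the sample. The bacterial dsRNA corresponds to the old solution or the crushed rock, and any dimming it causes will be silently deducted from every hit. You could end up pursuing genes that only reduce transgene output.

In fly cells, a supposedly non-targeting dsRNA can lower expression, possibly through one brief match, so hits that equal it may be just as suppressive. I can only suspect this in beetle cells. Fortunately, unlike the geochemist, you can easily choose another blank. Search both strands against beetle transcripts and favour a control without 19-nucleotide matches. Then add untreated wells and a second, unrelated dsRNA to every plate, comparing per-cell brightness over independent experiments. If your original control alone is dim, replace it before calling any hits.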